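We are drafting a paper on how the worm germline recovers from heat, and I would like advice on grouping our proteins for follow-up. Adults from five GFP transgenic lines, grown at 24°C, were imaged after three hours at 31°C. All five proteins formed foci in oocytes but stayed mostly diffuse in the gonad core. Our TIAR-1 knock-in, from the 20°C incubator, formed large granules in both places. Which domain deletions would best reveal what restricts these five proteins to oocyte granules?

Hold off on the deletions, because the restriction may come from how the lines were grown. Worms reared at 24°C rarely build large core granules after heating, although their oocytes still respond. Your proteins may simply have had no large core granules to enter. Normal heat-shock reporter induction would not exclude this.

Grow all six strains, well fed, at 20°C from hatching. Pick mid-L4s, wait 18–20 hours, and immerse sealed, seeded plates at 31°C for three hours, keeping unheated controls. Fix immediately and stain for CGH-1, using conditions that preserve GFP detection. Most heated animals should have large CGH-1 granules in the core, apart from the perinuclear P granules. Then ask whether each protein joins them. If a transgene silences, tag the endogenous gene instead of returning it to the warm incubator.

Map domains only for proteins that stay out of core granules that are demonstrably present. Evidence for the rearing effect is limited, so also raise some of your knock-in at 24°C and see whether it becomes apparently oocyte-specific too.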